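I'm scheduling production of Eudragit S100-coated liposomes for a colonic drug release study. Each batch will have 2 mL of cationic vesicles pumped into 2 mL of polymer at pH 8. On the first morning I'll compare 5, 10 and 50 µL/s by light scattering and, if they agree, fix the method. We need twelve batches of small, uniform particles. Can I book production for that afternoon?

Your timetable rests on three settings that all leave fresh particles arriving long after others have changed their charge. Opposite charges attract, and if sticking is quicker than even the shortest feed, shortening the feed within that range may change nothing.

Your additions last from 40 to 400 seconds. In each, vesicles already made negative by S100 probably bind the positive latecomers. Matching sizes could therefore mean equally aggregated samples, and you would spend twelve batches measuring release from clumps.

Give the pilot a whole day. Size the uncoated stock, then run replicates at one slow rate, at 250 µL/s (eight seconds for your volume) and as a single quick injection, always into excess polymer stirred at 1000 rpm. Allow 30 minutes of stirring on ice for each. Select the reproducible condition with the lowest size and polydispersity, and call rate unimportant only if the quickest addition also gains nothing. Keep one more day free before production, so that if aggregation persists you can test both lower and higher polymer concentrations.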